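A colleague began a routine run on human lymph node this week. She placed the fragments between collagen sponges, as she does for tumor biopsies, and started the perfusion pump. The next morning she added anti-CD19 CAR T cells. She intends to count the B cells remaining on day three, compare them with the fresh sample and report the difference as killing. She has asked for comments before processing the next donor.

That difference will mix killing with washout and culture-related death, because sponges retain lymphocytes poorly and give lower viability. She should repeat the run with the fragments embedded in 0.5% agarose, using 300 µL at 40 °C for four 3 mm pieces, and keep perfusing. The CAR T cells can still go into the medium at 24 hours. Fine as the gel's pores are, a small number reach the tissue and reduce B cells over the next two days. Her comparator should be identically embedded tissue given untransduced T cells.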